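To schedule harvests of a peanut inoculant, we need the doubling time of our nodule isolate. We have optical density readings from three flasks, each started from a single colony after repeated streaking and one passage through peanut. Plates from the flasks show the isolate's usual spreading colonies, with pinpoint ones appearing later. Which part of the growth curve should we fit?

Work out what the readings represent before fitting them. A single strain growing exponentially gives OD(t) = A exp(rt), with doubling time ln(2)/r. But two organisms can cling together, found one colony, and share a nodule. A flask started from that colony gives, at its simplest, OD(t) = A exp(rt) + B exp(st). The faster term increasingly dominates, and it may belong to a companion that cannot nodulate. No fitting window guarantees the rate you need.

Since streaking and plant passage can preserve both terms, you must separate the cells physically. Put one colony in buffer with sodium deoxycholate and vortex for five minutes at top speed. This treatment has had little testing, so compare several dilute concentrations with detergent-free buffer and select one that leaves both types alive. Spread dilutions and incubate for a week or longer. Confirm that several descendants of each type keep one appearance and a reproducible BOX-PCR pattern.

If the lines are stable and genetically different, identify them and test each on peanut beside uninoculated controls. Then record new curves and calculate ln(2)/r for each line's exponential phase.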